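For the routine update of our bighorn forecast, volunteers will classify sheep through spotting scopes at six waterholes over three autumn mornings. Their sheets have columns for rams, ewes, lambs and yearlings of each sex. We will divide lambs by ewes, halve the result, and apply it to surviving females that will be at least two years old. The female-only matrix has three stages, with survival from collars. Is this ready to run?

Comments: The calculation trusts a label given at a distance to mean exactly what it means in the model. If the field label takes in extra individuals who contribute nothing, the per capita figure is diluted, and a model that leaves them out never recovers the difference.

Your volunteers will probably write down some yearlings, including young males, as ewes, whatever columns the sheet offers. The forecast would then be too gloomy, and a change of volunteers could resemble a change in lambing success. If yearlings make up a fifth of the recorded ewes, you lose a fifth of the predicted lambs. Because the real share is unknown and variable, no fixed adjustment will do.

The fieldwork can proceed, but the analysis needs these changes.

1. Add every yearling, sexed or not, to the ewes, and divide lambs by that total to get R.
2. Using next autumn's R, enter 0.5 × R times each stage's annual survival across the top row.
3. Double the entry in the lamb column. Those survivors will be nonbreeding yearlings, and each must count for herself and one male.
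4. If independent data show that surveys encounter the sexes unequally, replace that 2 with one plus the yearling males per yearling female.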